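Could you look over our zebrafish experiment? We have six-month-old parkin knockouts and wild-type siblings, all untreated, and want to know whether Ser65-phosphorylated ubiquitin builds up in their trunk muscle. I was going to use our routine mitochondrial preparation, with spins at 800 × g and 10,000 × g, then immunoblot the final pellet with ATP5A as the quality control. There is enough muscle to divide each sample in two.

A pellet blot reports only the mitochondria that sediment as your protocol expects. In parkin-null flies, such pellets miss much of the phospho-ubiquitin, probably because the swollen, disrupted organelles carrying it separate abnormally. They are also low in ATP5A, so that marker offers no reassurance. In zebrafish, this remains a possibility to test.

Lyse half of each sample directly in cold RIPA with protease and phosphatase inhibitors. Fractionate the remainder, saving every pellet and supernatant, and blot everything together. Adopt enrichment only if it retains any genotype difference seen in total lysate.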